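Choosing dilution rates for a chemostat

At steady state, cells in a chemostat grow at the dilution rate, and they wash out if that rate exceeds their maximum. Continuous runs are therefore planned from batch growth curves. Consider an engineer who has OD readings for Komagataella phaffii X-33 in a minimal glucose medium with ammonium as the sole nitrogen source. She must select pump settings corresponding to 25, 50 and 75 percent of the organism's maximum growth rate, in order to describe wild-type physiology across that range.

Pump settings taken straight from these curves would probably all be too low, and the resulting physiology would be wrongly attributed to the wild type. X-33 is a bradytroph, a strain that can do without a nutrient but grows slowly as a result. Its His4 protein carries the C557G substitution, so in minimal medium the supply of histidine may set the pace. The batch measurement should be repeated as follows.

1. Match the strain to the question. Wild-type physiology calls for Y-11430 (CBS7435). Although marketed as wild type, X-33 has an altered cell wall and more than 70 further mutations from its mutagenized parent, GS115.

2. Where X-33 must be used, supplement both inoculum and batch culture. Use 40 mg/L filter-sterilized L-histidine with 5 g/L glucose, 13.4 g/L yeast nitrogen base (with ammonium sulfate, without amino acids), 0.4 mg/L biotin and 100 mM potassium phosphate, pH 6.0.

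3. Grow replicates at zero, single and double dose, preferably beside Y-11430, which should barely respond. Take hourly readings and regress ln(OD) on time over the exponential phase to obtain µ.

4. Raise the dose until doubling leaves µ unchanged. A persistent shortfall against the ancestor points to the other mutations.

5. Calculate 1 − µ(without)/µ(with). This is the fraction by which omitting histidine would have lowered each X-33 setting. No dependable general value exists, so it must be determined locally.

6. Set the dilution rates to 0.25, 0.50 and 0.75 times the verified µ, and multiply by the working volume to obtain the flows. Record the strain and supplement with them.

An X-33 chemostat also needs histidine in its feed, in proportion to biomass. Typical yeast figures are 0.5 g of dry cells per gram of glucose and 10–15 mg of histidine per gram of cells. A 20 g/L glucose feed thus requires about 100–150 mg/L, well above the flask dose.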